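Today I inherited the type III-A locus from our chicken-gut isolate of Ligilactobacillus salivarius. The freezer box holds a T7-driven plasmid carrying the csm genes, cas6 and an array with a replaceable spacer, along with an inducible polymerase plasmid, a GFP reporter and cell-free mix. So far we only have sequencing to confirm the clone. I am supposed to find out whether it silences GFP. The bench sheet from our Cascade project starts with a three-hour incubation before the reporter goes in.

The most important change is to drop that incubation. Pre-expression strengthens Cascade repression but can wipe out Csm repression, so copying the sheet could make me discard a working system. Perhaps Csm cannot keep up with new transcripts in aging extract, whereas Cascade only has to stay on DNA. That explanation is untested, but my default is clear: all plasmids go in together.

1. I will design several guides complementary to early parts of the GFP transcript, since a late site may give nothing even with active Csm. I will avoid anti-tags, the target flanks that pair with the crRNA's repeat-derived tag and prevent Cas10 activation. Support for these design preferences is thin, which is another reason to try several guides.
2. I will include a nontargeting guide as the baseline and a template-strand guide to check RNA specificity.
3. At time zero, I will combine the mix with 1 nM Csm-Cas6-array plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG.
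4. I will split each 12 µL reaction into two 5 µL wells, begin reading immediately, and continue for 16 hours at 29°C. Mix alone will be my blank.
5. I will calculate endpoint expression as (targeting − blank)/(nontargeting − blank) and compare conditions across three independent experiments with Welch's t-test. The template-strand value should stay near one.

If nothing represses, I will call the result inconclusive and try other early targets. I could also express a mature crRNA to bypass Cas6, though the benefit is unproven. Our isolate might tolerate a head start, but I would adopt one only after running a working guide on both schedules, each with its own nontargeting control.

If GFP does fall, I can report repression in extract. That will not distinguish RNA cleavage from Cas10 DNA cleavage or establish activity in the isolate itself.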